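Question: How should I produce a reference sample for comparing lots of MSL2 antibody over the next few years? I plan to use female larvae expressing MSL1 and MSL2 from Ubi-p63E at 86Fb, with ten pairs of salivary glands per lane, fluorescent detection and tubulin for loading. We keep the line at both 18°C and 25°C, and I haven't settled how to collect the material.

Best answer: You would be letting a genotype stand for a fixed amount of antigen, although the animals can come from two environments. Any standard grown in a living thing may vary with its upbringing, and since everyone trusts the standard, the variation gets blamed on whatever is being tested.

Your line has this problem. Although the promoter is called constitutive, these females carry more MSL1 and MSL2 when raised at 18°C than at 25°C. You couldn't guess that from GAL4/UAS, which weakens in the cold, and the mechanism is unknown. Test one antibody lot on cool-reared larvae and its successor on warm-reared ones, and you might reject a perfectly good lot as weak. Tubulin corrects for the amount loaded, so it won't remove a real difference in MSL2 per cell.

Choose one rearing temperature, collect a large batch at one stage, pool the extract, and freeze single-use aliquots labelled with that temperature. Run each antibody lot against a twofold dilution series of the pool. Before it runs out, rear the replacement in the same way and compare old and new on one membrane. In particular, don't replace a 25°C standard with spare glands from somebody's 18°C polytene vials and assume that they hold the same amount of MSL2.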